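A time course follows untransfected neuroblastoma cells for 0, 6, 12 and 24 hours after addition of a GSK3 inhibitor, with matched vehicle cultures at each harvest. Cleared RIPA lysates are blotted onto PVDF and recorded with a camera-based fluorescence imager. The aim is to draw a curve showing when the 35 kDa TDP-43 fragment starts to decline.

Each background-corrected point equals fragment abundance times antibody response, plus noise. If that product starts near the noise, even losing over half leaves the curve looking flat. Proteintech 10782-2-AP risks exactly this, despite its overlapping immunogen and clear full-length signal. It follows that you should start with Abcam ab57105 and establish ample signal at time zero. Findings elsewhere are mixed, so compare the two on that baseline sample. Then, using unsaturated bands, plot R(t) = (fragment/loading control in treated cells) / (fragment/loading control in time-matched vehicle).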